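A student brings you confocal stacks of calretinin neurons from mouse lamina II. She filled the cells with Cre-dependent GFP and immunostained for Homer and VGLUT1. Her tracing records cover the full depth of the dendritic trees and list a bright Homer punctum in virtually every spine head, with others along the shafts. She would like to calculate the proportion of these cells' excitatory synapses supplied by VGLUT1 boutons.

Look first inside the spines of the cells being counted, because that tells you whether Homer can supply the denominator. Trouble arises when those spines are often faint or blank, as on dorsal horn GRPR neurons. There, well-stained neighbouring synapses and undiminished Homer1 mRNA give false reassurance, and you need Cre-dependent viral PSD95-tagRFP with the cell fill to make the count.

Her records already answer the question. Virtually every spine on her own filled cells has a bright punctum, so Homer is a reasonable marker and her existing stacks will do.

She should switch off the VGLUT1 channel and mark Homer puncta within green spines and shafts, sampling several regions and sections from each mouse. She then switches VGLUT1 back on and scores which marked puncta have a labelled bouton against them. That number divided by all the marked puncta is her answer. Provided she samples evenly through the trees she has traced, she can report it as the overall fraction for the labelled population.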